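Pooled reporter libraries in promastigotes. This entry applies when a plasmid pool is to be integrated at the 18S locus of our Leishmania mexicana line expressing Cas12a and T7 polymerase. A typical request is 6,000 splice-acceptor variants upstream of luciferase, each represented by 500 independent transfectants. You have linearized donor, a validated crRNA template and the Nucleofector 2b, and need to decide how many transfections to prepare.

Combine Cas12a cutting with densely loaded Lonza Basic Parasite Nucleofector kit cuvettes, because Tb-BSF is roughly 20-fold less efficient.

1. Plan three cuvettes, since each should yield about a million transfectants.
2. Suspend 10⁸ washed cells per cuvette in 100 µL of kit reagent, because routine loads waste capacity.
3. Add 10 µg each of donor and crRNA template in 20 µL total, so that cutting drives integration.
4. Pulse once with X-001 in the kit's cuvette, which may contribute to the gain.
5. Check yield by immediate limiting dilution, because the supporting evidence is limited.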